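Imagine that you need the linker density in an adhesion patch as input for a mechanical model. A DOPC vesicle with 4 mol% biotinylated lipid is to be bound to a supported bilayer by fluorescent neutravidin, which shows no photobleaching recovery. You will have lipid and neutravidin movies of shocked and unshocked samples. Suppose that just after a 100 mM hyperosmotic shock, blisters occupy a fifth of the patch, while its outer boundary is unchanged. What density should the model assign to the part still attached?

Question 1. Start by assigning all the original linkers to the area still attached. What density results?

Answer. With initial density ρ₀ and blistered fraction f, conservation gives ρ = ρ₀/(1 − f). For f = 0.2, this is 1.25ρ₀, and the blisters are essentially free of linkers.

Question 2. Why not keep ρ₀, given the absence of recovery?

Answer. That choice assumes that bonds break where they stand, stranding a fifth of the linkers in the blisters. In fact, newly opening blisters drive even seemingly immobile biotin-neutravidin linkers sideways. Keeping ρ₀ would underestimate the density in the attached region by a fifth.

Question 3. How do you confirm the value from the movies?

Answer. Check that the blisters are dark in the neutravidin channel. Integrate background-subtracted neutravidin intensity over the adhered area before and just after the shock. Divide the after-to-before ratio by the same ratio from the unshocked sample to obtain q. If q is clearly below one or the blisters retain signal, examine breakage or anchor pull-out before modelling. With dark blisters and q near one, enter 1.25ρ₀.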